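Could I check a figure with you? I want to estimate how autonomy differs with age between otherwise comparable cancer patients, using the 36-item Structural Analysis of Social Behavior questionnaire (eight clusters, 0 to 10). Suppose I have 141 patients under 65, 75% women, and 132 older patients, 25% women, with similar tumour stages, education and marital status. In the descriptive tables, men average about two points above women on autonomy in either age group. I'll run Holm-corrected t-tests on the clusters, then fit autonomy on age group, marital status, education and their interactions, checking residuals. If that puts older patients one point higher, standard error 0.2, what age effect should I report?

A regression only compares like with like on the variables you include, so anything else that differs between age groups can end up in the age coefficient. Tumour stage is similar across your groups, so omitting it should matter little. Sex is another matter. Your older group is 75% men and your younger group 25% men, and men score about two points higher at either age. That gives an expected gap of 0.50 × 2 = 1 point with no age effect at all, which is your entire estimate.

The standard error of 0.2 only tells you how precisely you've measured that mixed comparison. Holm correction won't remove the bias, and the residuals could look perfectly respectable.

I'd refit with sex included, check the age difference within women and men separately, and adjust the other cluster comparisons too. Report the sex-adjusted coefficient with its new confidence interval. On these figures, expect an age effect of about zero, with the one-point difference explained by the groups' sex composition.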